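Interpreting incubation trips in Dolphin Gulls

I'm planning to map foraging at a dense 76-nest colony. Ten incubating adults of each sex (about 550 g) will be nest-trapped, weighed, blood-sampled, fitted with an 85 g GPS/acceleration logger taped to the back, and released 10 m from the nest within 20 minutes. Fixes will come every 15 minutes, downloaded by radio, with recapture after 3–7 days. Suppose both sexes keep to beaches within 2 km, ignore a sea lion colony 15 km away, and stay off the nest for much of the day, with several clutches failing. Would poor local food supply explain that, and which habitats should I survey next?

I want to follow a foraging trip from the bird to the map and see what gets lost. It starts with an incubating adult being trapped and bled. Twenty minutes of handling could expose eggs to neighbours in a dense colony, but gulls usually resume incubating within hours. That might cost an occasional clutch, but would hardly cause days of absence.

Next the bird leaves with the logger, and here the numbers worry me. An 85 g device on a 550 g gull is about 15% of body mass, five times the usual 3% guideline, before adding tape. Since flight power scales roughly with mass to the power 1.5, I estimate around a quarter more power, plus drag, with harder take-offs. A 30 km return flight to the sea lions is just the trip such a bird would drop. Time that belonged to incubation could go into resting, preening and feeding nearby, leaving eggs to predators. Both sexes carry the load, so their agreement is no reassurance.

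Then the movement becomes fixes. Fifteen-minute sampling misses brief hops, but that return flight would take roughly 45 minutes plus feeding, so it would show. Radio download could omit birds that desert altogether, making the damage look smaller. The map would therefore be a fairly accurate record of overloaded gulls.

I would not infer poor local food, which should, if anything, push birds towards the sea lions, whose faeces and carrion Dolphin Gulls readily exploit. The logger is the likeliest cause of the short trips, absences and failures. I would not deploy it, and would remove any already fitted. Use a package under about 16 g including attachment, pilot it on a few birds with one per nest, and compare attendance and hatching with handled-only and undisturbed nests. Choose survey habitats from those tracks, meanwhile watching for untagged gulls at both the beaches and the sea lion colony.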